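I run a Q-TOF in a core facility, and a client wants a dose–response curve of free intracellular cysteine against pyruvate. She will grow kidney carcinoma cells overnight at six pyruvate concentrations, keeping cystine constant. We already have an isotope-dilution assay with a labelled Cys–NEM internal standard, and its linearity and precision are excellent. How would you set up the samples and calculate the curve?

The usual approach is to cap thiols with N-ethylmaleimide (NEM) and quantify by isotope dilution, but capping also collects cysteine that was reversibly bound to pyruvate. Your curve could be precise and flat while free cysteine falls with every dose. An internal standard cannot correct this, because the extra adduct really is in the vial.

Build the curve from 1DC and 3GC instead. Cysteine makes these thioethers with triose phosphates while the cells are alive, and they do not revert.

Harvest every dose after the same interval into 80% methanol alone, and adjust extracts to equal cell volume. Add equal amounts of labelled 1DC and 3GC, then acquire HILIC data at m/z 194.0482 in positive mode. Check retention and fragments, as carboxyethylcysteine shares that mass. Plot each analyte-to-standard ratio relative to zero pyruvate, without concentration units.

At each dose, also measure triose phosphates and conjugates in spent medium, since shifts in either could distort the curve. Validation is limited, so include a 0.5 µM erastin control, which should lower both conjugates by blocking cystine uptake.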